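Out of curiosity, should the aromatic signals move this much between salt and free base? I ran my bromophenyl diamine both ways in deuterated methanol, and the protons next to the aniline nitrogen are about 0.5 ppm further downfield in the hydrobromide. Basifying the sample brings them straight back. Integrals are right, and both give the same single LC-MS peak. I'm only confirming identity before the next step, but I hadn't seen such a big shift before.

Yes, 0.5 ppm is entirely normal for protons ortho to an aniline nitrogen, and nothing here suggests a problem.

In the free base, the nitrogen lone pair donates electron density into the ring and shields the ortho and para positions. Protonation ties up that lone pair and turns the group into an electron-withdrawing ammonium substituent, so those protons move downfield. Aniline itself shows this well, with ortho protons near 6.7 ppm that move to around 7.4 ppm in its salts. Meta protons move less, so the pattern can bunch up or change order. Aliphatic amine salts generally have much less effect on aromatic signals, which may be why you haven't seen it before.

The return of the signals on basification, together with the correct integrals and the same LC-MS peak, is just what you would expect from a salt and its free base. The two become the same species in the mobile phase.

A few points are useful for your records and the next step:

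- The exact shifts can vary between samples. Proton exchange is fast, so you see an average that depends on the amount of acid, the concentration and the water content. The free base is the better form to compare with literature data.

- The NH signals will be missing in deuterated methanol because they exchange with the solvent.

- A diamine can form a mono- or dihydrobromide, so use the right formula weight if you weigh out the salt, and add one extra equivalent of base per HBr if the reaction needs the free amine.

You can go ahead with the next step.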